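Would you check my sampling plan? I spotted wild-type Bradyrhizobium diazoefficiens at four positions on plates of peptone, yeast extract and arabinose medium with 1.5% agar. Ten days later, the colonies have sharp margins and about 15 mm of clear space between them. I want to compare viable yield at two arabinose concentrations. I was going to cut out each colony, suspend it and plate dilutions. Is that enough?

A colony's viable count comes from cells multiplying wherever they have been able to move. In soft agar, around 0.35%, this species swims through the gel, and clear regions can contain roughly 10⁷ CFU/ml a few millimetres out and 10⁸ between colonies. There, the visible margin is a poor guide to where the population ends.

Your plates contain 1.5% agar, whose mesh is too tight for swimming. The cells remain in the surface colonies, so your plan is sound and the clear spaces need no survey.

Cut out each whole colony with its underlying agar and place it in sterile diluent. Vortex thoroughly to break up clumps, and note the final suspension volume. Prepare tenfold dilutions, plate three 20 µl drops of each, and count well-separated colonies after about five days. Divide the mean count by 0.02 ml and by the dilution, then multiply by the suspension volume in millilitres to get CFU per colony.

Compare log yields between the arabinose concentrations, treating each plate as one replicate because its four colonies share the medium.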